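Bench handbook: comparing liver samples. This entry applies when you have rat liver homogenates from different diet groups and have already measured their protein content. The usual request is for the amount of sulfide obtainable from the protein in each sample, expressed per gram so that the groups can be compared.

1. Dispense 0.5 mg protein in 50 µL, because several milligrams overload the assay.
2. Mix in 100 µL of 0.4 M trisodium phosphate, which varies less than NaOH. **Do not add ascorbate.** Release requires no reductant, and this one strongly suppresses it in NaOH at 80 °C.
3. Include 50 µL of 0.5 M SDS so that protein stays out of the pellet.
4. Put in 15 µL of 10% zinc acetate now. Delaying it until after heating forfeits roughly four fifths of the signal.
5. Cap and shake for 45 minutes at 95 °C to let release level off.
6. Spin at 8,000 g for 2.5 minutes, then rinse three times with phosphate-buffered saline to remove soluble material.
7. Form the dye for 30 minutes with 200 µL water and 50 µL of reagent (70 mM N,N-dimethyl-p-phenylenediamine, 40 mM ferric chloride, 4 M HCl).
8. Measure at 663 nm beside matching blanks, sulfide standards and an albumin-spiked homogenate, which reveals matrix losses.
9. Record nmol/mg, equal to µmol/g, as alkali-labile sulfur, since disulfides also respond.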